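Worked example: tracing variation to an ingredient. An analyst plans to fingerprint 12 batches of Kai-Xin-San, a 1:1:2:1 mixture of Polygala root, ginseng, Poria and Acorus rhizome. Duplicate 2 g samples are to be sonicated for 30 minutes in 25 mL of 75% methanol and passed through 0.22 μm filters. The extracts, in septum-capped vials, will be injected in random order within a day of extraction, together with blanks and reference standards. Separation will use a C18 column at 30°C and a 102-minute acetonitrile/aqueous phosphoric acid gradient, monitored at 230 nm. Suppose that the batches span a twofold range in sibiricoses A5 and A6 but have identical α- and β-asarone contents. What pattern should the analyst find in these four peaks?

The four peaks trace back to two ingredients. Sibiricoses A5 and A6 are hydroxycinnamoyl sucrose esters from Polygala, while α- and β-asarone are phenylpropenes from Acorus. All four absorb at 230 nm and dissolve readily in 75% methanol. With the same sample mass and extraction conditions, each peak area should be proportional to that compound's content within the detector's linear range.

One possible complication is change during the wait for injection. Asarones are essential oil components and can isomerise in light, while sucrose esters can hydrolyse or undergo acyl migration. To erase or imitate a twofold range, however, losses would have to reach tens of percent and differ between vials. Asarones boil at close to 300°C and have little tendency to leave aqueous methanol in a capped vial. The esters should change little in a day without strong alkali or heat, and the high methanol content suppresses plant enzymes. Precipitation of these dilute, soluble compounds is also unlikely. With ordinary protection from strong light, drift should be roughly a few percent at most.

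The run length deserves a check, since 24 injections of 102 minutes take about 41 hours before blanks, standards and re-equilibration. Meeting the one-day limit therefore requires staggered extractions, which is a scheduling matter. Random injection order keeps any small drift from systematically following batch identity.

The analyst should find two relatively early sibiricose peaks whose areas each span about twofold across the batches, and two much later asarone peaks that each stay constant within ordinary analytical scatter. The α- and β-asarone peaks need not equal one another. This pattern points to the Polygala contribution as the source of the variation, with Acorus consistent for these two markers.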